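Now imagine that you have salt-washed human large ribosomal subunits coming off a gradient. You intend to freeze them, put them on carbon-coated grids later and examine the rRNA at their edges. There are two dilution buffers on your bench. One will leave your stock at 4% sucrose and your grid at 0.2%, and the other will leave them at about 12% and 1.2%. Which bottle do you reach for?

Many of you will choose the first, for contrast. But with little sugar, frozen subunits can aggregate and their outer rRNA can become disordered, even on carbon. Your core may reach 2 Å anyway, tempting you to call those blurred edges biology.

The higher levels give fewer aggregates and better-ordered edges, and you can still beat 2 Å. Our evidence is limited to HeLa subunits, and we don't know whether the sugar acts during concentration, during freezing or on the grid. So take the second bottle, and keep sucrose there throughout.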